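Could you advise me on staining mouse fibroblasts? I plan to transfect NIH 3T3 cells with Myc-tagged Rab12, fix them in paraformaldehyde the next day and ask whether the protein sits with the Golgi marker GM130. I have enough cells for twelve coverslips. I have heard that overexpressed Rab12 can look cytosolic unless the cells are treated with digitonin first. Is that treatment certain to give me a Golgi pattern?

No, but it is a cheap precaution worth taking. In transiently transfected HeLa cells, HA-Rab12 looks diffuse when fixed directly and shows a Golgi pattern when the cytosol is washed out first. Aldehyde traps soluble protein, and the likeliest explanation is that free Rab12 drowns out a fraction already on the Golgi. Labs get differing results, and you are changing both cell type and tag, so run a pilot.

A day after transfection, proceed as follows.

1. Prepare 1× buffer containing 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate.
2. Rinse the live cells in it twice.
3. Add 40 µg/mL digitonin in 1× buffer for 5 minutes on ice. This opens the plasma membrane while largely sparing internal membranes.
4. Rinse once in 1× buffer, leave for 5 minutes in 5× buffer, and rinse again in 1×.
5. Fix, then stain for Myc and GM130.

The order matters most, since fixed protein can no longer wash out. The concentrated wash is optional.

Give two coverslips to that procedure and two each to direct fixation, extraction with only 1× washes, and untransfected cells. Use the last two for soluble GFP, one extracted and one not, to confirm that the cytosol leaves.

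Look for overlap between the retained Myc signal and GM130, then examine the faintest expressers among the directly fixed cells. Golgi staining there supports a pool that existed beforehand, which matters because extraction might itself allow Golgi binding or remove Rab12 from other membranes.

If direct fixation already resolves the membranes, stay with it. If the signal vanishes, lies elsewhere or appears only after digitonin, turn to live imaging or endogenous staining. If extraction clears a haze and agrees with the faint cells, adopt it, with a directly fixed coverslip in every run.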